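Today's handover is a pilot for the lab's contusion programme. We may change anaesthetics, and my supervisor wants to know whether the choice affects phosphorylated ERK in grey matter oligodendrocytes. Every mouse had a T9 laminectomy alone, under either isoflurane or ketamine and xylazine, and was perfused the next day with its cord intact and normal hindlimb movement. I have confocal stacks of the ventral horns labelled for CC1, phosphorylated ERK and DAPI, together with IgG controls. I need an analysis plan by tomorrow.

First I should settle whether CC1 identifies the cells I want. Grey matter at 24 hours rings a bell, because after a contusion, neurons near the lesion can become CC1-positive by then. A signal induced in those neurons could be mistaken for an oligodendrocyte response, and separating the two would take SOX10 and NeuN.

However, that labelling follows injury to the cord. These animals had a laminectomy with no impact, so both groups are shams, and CC1 works in sham grey matter. I can proceed with the channels I already have.

1. I will have a colleague rename the files so that I cannot tell which anaesthetic each mouse received.
2. I will select sections from the same spinal level and outline the ventral horns by the same landmarks in every animal.
3. With the ERK channel switched off, I will mark each CC1-positive cell body that contains a DAPI nucleus, counting it only once through the stack. These are my mature oligodendrocytes.
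4. I will use the IgG controls to judge background, fix a threshold for phosphorylated ERK, and apply it to every image. I will score overlap in single optical planes, since a projection can superimpose neighbouring cells.
5. For each mouse, I will divide the number of marked cells above threshold by the total number marked. I will also record CC1-positive cells per unit volume.
6. After decoding, I will plot one point per animal and estimate the difference between anaesthetics with a confidence interval.

The summary for my supervisor can call this the percentage of ventral horn oligodendrocytes positive for phosphorylated ERK after sham surgery. No further staining is needed to answer the question, so I can begin outlining this afternoon.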